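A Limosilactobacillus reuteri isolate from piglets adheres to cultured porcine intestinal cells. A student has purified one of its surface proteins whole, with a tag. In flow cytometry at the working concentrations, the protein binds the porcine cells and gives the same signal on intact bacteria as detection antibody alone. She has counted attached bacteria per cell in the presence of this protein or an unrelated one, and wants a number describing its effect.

Use the whole protein as an ordinary competitor and report percent inhibition. The formula follows from what contributes to the count.

Let A be bacteria per cell with the unrelated protein. Suppose a fraction f of that attachment depends on sites the candidate recognizes, and the added protein occupies a fraction q of those sites. In a simple proportional model, A × (1 − fq) bacteria remain.

A protein able to bind both partners would also tether some extra number B. Dividing the total by the control would give R = 1 − fq + B/A. The last term can overwhelm competition, and removing it calls for a fragment that binds only host cells.

Her protein gives background signal on bacteria, however, so B can be taken as zero and no fragment is needed. Therefore R = 1 − fq, and percent inhibition is 100 × (1 − R).

As the dose saturates the cells, q approaches one and inhibition approaches 100f. Little inhibition should therefore prompt a look at dose and at redundant adhesins. Because f describes sites that paralogs may share, assigning it to this protein requires deletion and complementation.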